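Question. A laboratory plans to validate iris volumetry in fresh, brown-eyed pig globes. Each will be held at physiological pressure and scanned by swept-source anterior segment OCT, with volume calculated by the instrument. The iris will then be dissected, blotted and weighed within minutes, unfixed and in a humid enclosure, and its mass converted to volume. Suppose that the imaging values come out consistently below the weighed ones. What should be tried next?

Model answer. Tissue alteration during processing is the obvious worry, but prompt weighing without fixation or drying makes it an unlikely explanation.

The methods differ in that a balance registers everything placed on it, whereas image analysis counts only what falls inside a detected edge. Where the signal fades or neighbouring structures look alike, that edge can be drawn too far in. The pig's pigmented iris root and its pupil margin are candidates, and losing them could lead the laboratory to reject perfectly usable scans.

In older people, automatic outlines commonly omit these regions even from clear images, probably through light attenuation and blending with the lens. The iris is underestimated by about 3-3.5 µL (7-10%), against a chamber overestimate of only about 1%. Whether pigs behave similarly needs checking.

A reader unaware of the weights should therefore correct every slice in a subset, reaching the ciliary body junction used for dissection, the pupil margin and the posterior pigment border. After a second reader's review, recompute. If clipping is responsible, the gap should narrow, and the corrected-minus-automatic differences will supply an offset for pigs.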